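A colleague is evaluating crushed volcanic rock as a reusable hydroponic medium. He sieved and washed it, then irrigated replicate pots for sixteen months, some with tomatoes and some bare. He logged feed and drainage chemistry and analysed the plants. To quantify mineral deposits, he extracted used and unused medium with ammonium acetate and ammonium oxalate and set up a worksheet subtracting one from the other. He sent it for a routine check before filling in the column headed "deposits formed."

That heading claims more than the subtraction can deliver. Unused crushed rock contributes its own elements to both extracts, and the contribution declines under irrigation. Washing does not ensure a stable background, particularly if the rock is basaltic. The worksheet therefore calculates deposits gained minus original extractability lost. It could show zero or less for a medium that has accumulated deposits. Loss of fines and damaged surfaces is the probable cause, although this has not been directly tested and no general correction factor exists.

The analysis should be revised as follows, with the second and third changes mattering most.

1. Verify that used and unused medium went through the same procedure. Obtain moles per pot by subtracting the reagent blank molarity from the extract molarity, multiplying by extract volume, and scaling by the pot's dry medium mass over the subsample's dry mass.

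2. Present both sets of values as acetate-extractable and oxalate-extractable amounts. Replace "deposits formed" with "net change in extractability," and retain any negative entries.

3. Judge the tomatoes' influence from planted pots minus bare pots, with replicate uncertainty. The bare pots underwent the same irrigation period. This contrast shows what cropping changed, but cannot give total deposition.

4. In a separate table, give drainage export minus feed inputs plus plant uptake as a lower limit on release from the rock. Including a negative extractability change would erase real dissolution.

5. Plot early drainage chemistry against the feed to look for an initial flush. Medium collected after that flush could be tried as a future baseline, although the idea is unvalidated and would omit the earliest deposits.

6. Inspect grain surfaces and check extract element ratios against the parent minerals and glass. A supersaturated nutrient solution does not prove deposition. Without such support, he should leave deposition unresolved and describe the final pools as upper limits on deposits recoverable by these reagents.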